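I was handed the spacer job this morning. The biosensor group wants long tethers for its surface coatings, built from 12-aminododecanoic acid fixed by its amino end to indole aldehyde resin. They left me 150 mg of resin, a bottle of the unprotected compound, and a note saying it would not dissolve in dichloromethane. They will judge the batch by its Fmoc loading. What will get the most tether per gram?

I need 3:2 acetic acid/methanol for solubility and, above all, 3 Å sieves for dehydration. My habitual trimethyl orthoformate would probably sacrifice two thirds of the loading, though evidence is sparse and parallel portions would check that.

I'll dissolve 20 equivalents in 7.5 mL acetic acid, add resin, 5 mL dry methanol and 5 g sieves, then shake at 37 °C for 18 hours. After decanting the suspension from the sieves, I'll reduce with 30 equivalents of methanolic sodium cyanoborohydride for 18 hours at room temperature, venting hydrogen and HCN in the hood and segregating cyanide waste.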